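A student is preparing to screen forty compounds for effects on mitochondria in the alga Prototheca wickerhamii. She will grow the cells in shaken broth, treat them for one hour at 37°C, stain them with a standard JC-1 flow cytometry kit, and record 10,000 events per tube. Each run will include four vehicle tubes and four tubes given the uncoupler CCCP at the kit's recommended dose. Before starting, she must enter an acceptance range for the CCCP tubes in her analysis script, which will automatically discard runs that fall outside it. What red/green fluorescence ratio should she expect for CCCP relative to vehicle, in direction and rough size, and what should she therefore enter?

In mammalian cells, CCCP collapses the mitochondrial potential, JC-1 aggregates disperse, and red/green falls to perhaps a tenth to a third of vehicle. It is tempting to copy that range. Prototheca lacks chlorophyll, so pigment fluorescence should not spoil the red channel, and this species generally tolerates 37°C. Ten thousand events and four tubes are ample for precision. None of that worries me.

What I have not established is that mitochondrial potential limits how much dye these cells accumulate. Red emission reports concentrated dye, wherever it happens to be. Prototheca has a tough, poorly permeable wall, and walled microbes often expel lipophilic cations through energy-dependent pumps. Vehicle cells could therefore hold little JC-1 and look mostly green despite healthy mitochondria. By draining their energy, CCCP could weaken export and let in enough dye to aggregate in membranes or other compartments. The ratio would then rise even as the mitochondria depolarized, with perfectly tidy replicates.

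How strong is that case? CCCP is small and lipophilic, and JC-1 does give the conventional response in some walled cells, so a fall remains credible. But that requires both adequate dye loading and an effective uncoupler dose, and the kit was tuned for neither in this organism. Dye stuck to the wall or too little CCCP would push the relative ratio toward one, while impaired export could push it higher. I cannot dismiss those routes, and an automatic filter would turn any of them into repeated rejection of reproducible runs, preserving only the atypical ones.

My forecast is little change or a rise, roughly one to two times vehicle, but my confidence is low even in the direction. She should enter no exclusion range, switching off automatic discarding and keeping every run's separate red and green values. Because the ratio risks reflecting dye handling, she should confirm hits by oxygen consumption before calling them mitochondrial effects.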